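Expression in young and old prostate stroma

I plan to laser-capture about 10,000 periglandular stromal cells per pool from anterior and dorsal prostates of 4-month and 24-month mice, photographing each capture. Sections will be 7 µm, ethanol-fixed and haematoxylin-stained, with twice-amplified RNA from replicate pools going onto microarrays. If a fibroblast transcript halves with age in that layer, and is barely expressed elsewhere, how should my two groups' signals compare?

The periglandular layer is thin and lies against RNA-rich epithelium, so your captures will probably contain some epithelial RNA, more than the photographed area suggests. For a transcript barely expressed outside the stroma, however, that RNA only dilutes the signal. If stroma supplies 70% of the RNA at both ages, both signals fall by the same factor and their ratio remains 0.5.

What matters is whether purity differs with age, as it might if the layer thickens or its boundary becomes less distinct. The observed old-to-young ratio is roughly 0.5 multiplied by the old-to-young ratio of stromal RNA fractions. For illustration, 70% purity in young pools and 60% in old would give 0.43, while the reverse would give 0.58. Erasing the decline would require old captures to be twice as pure as young ones. That is unlikely with the same capture criteria, and your photographs and epithelial transcripts on the arrays, such as Krt8 and Krt18, should reveal a mismatch that large. Keep the anterior and dorsal contributions matched as well.

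Two rounds of amplification favour 3′ sequence and amplify transcripts unequally, but you are comparing the same probe between similarly prepared samples, so that bias largely cancels. It would matter if RNA from one age were consistently more degraded, which there is no particular reason to expect with matched handling. Amplification and array background can compress a fold change somewhat, chiefly for transcripts near the detection floor.

For a transcript comfortably above background, you should expect the old group's signal to be about half the young group's, a log2 difference near −1, perhaps slightly compressed. Modest epithelial carryover should not hide or reverse that decline.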